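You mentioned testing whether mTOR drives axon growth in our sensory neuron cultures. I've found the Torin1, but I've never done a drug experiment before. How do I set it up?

Start with a small dose response, comparing axon length in Torin1 against its solvent, DMSO, alone. I'd use 0, 10, 50 and 250 nM, with three wells each, all from the same neuron preparation. Around 250 nM usually inhibits mTOR strongly.

Make a 1 mM stock in DMSO, which is about 1.65 mL per milligram, checking the molecular weight on your vial. Torin1 dissolves poorly, so warm it gently and check for crystals. Wear gloves, and freeze small aliquots at −20 °C. Dilute this in DMSO to 10, 50 and 250 µM, then add 1 µL of each per mL of warm medium and mix immediately. Give controls the same volume of plain DMSO, so every well gets 0.1%.

Plate the neurons sparsely enough to trace individual axons. Let them attach for two to four hours, then gently switch to the treatment medium, keeping growth factors the same. Fix at about 24 hours, or 48 if growth is slow, in 4% paraformaldehyde for 15 minutes and stain for beta-III tubulin. With the conditions hidden, measure the longest axon on at least 50 neurons per condition using Fiji's SNT plugin. Count surviving neurons too, since sick cells also grow shorter axons.

Include extra wells to check that the drug worked. Fix these after two hours of treatment and stain for phospho-S6, which should fall sharply. If it doesn't, try a fresh stock before interpreting anything. Repeat everything with three independent preparations, treating each preparation as one replicate in your statistics.

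Shorter axons with reduced phospho-S6 and normal survival suggest that mTOR supports growth. Unchanged growth despite reduced phospho-S6 is also plausible, particularly in adult sensory neurons. Torin1 blocks both mTOR complexes, so follow up any effect with 20 nM rapamycin. A matching result points to mTORC1, although a weaker one doesn't exclude it, because rapamycin only partly blocks that complex.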